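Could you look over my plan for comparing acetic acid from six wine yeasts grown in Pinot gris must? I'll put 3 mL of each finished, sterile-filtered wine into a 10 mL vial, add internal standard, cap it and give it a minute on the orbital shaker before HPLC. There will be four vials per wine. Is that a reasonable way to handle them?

Shake the capped vials as planned, so that the internal standard mixes evenly.

A shaken 3 mL fill gives excessive acetic acid and poor replicates when yeast is fermenting white must in needle-vented 10 mL vials. For that job, you would start with static 5 mL and check it against shaken vials, since labs get differing results. Your wines are finished and filtered, so there is no fermentation for a minute's mixing to alter.

Keep the 3 mL portions, treat your calibration standards identically, and run the HPLC.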